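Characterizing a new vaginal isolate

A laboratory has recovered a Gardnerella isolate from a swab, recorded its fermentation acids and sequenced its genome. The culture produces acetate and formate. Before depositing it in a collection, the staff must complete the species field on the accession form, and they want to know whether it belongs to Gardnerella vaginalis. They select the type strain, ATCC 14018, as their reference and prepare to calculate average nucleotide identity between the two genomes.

This reference is correct. ATCC 14018 is unsuitable when it must represent the species' fermentation, since its pyruvate formate-lyase gene contains an early stop and, unlike UPII 315-A, it makes no measurable formate. For metabolic profiling or cross-feeding, pathways must be verified in the chosen strain before type status is considered.

Here the task is naming, which is the purpose of a type strain, and the comparison does not depend on formate production. Calculate identity as usual and apply the conventional species boundary of about 95–96%.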